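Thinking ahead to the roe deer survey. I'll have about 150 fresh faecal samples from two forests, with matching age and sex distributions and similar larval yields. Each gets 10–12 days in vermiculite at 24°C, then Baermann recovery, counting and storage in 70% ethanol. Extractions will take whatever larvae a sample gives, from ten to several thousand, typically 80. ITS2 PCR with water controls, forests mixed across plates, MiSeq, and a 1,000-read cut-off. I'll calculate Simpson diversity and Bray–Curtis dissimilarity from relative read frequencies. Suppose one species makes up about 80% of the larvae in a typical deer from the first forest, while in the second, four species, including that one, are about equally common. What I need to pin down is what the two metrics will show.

The number of larvae per extraction varies several hundredfold, and a sample of ten can miss rare species however deeply it is sequenced. Could that create a forest difference? It would need one forest to yield consistently fewer larvae, or the metrics to depend heavily on rare species. Yields are similar here, and both metrics are driven by the common species. Sampling lowers expected Simpson diversity (1 − Σp²) by a fraction of about 1/n, which is roughly 1% at 80 larvae and 10% at ten. That is small beside this contrast, so the sparse samples will mainly add scatter.

Taking read frequencies as approximate larval proportions, a typical deer in the first forest should score about 0.32–0.36, depending on how the remaining 20% is divided. A typical deer in the second should score about 0.75. As inverse Simpson values, these are roughly 1.5 and 4 effective species.

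Bray–Curtis dissimilarity is one minus the summed shared proportions. The dominant species contributes 0.25 of overlap and the others up to 0.20, so typical between-forest pairs should score about 0.55 if the minor species are shared, rising to 0.75 if they are not. Larval sampling alone gives only around 0.1 between two 80-larva samples from the same community, with real differences among deer adding to that.

Simpson diversity will be clearly higher in the second forest, and Bray–Curtis should separate the deer into two groups by forest.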